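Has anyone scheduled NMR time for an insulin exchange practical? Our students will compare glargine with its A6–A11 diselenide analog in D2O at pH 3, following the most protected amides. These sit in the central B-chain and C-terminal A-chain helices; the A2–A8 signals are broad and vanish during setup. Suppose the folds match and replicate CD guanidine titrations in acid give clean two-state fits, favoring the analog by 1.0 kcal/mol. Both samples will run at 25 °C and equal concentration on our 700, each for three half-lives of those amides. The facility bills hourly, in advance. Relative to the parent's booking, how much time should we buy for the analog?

The standard calculation assumes that the most protected amides exchange only through global unfolding. At 25 °C, RT is 0.59 kcal/mol, so an extra 1.0 kcal/mol would lengthen their half-lives about 5.4 times. Buying that much time is justified only if the opening that exposes those amides pays the whole energy difference measured by CD.

Several complications look small. At pH 3, intrinsic exchange is slow, so rates should reflect opening equilibria. Matched temperature and acidity make the chemical step nearly identical, while equal concentrations and matching folds limit, without eliminating, differences in self-association.

The location of the substitution matters more. The A6–A11 bridge anchors the N-terminal A-chain helix, whose broad, rapidly lost signals suggest that it moves and opens independently of the protected core. The protein is therefore unlikely to behave as one cooperative unit in water, however clean the guanidine fits look. CD pools helical signal from the whole molecule, and its free energy is extrapolated from concentrated denaturant. Better packing of a loose segment around the larger selenium atoms could improve that fitted value.

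The monitored amides lie elsewhere, in helices tied together by the unchanged A20–B19 disulfide. If they exchange through openings that leave the environment of A6–A11 much the same, the substitution stabilizes the closed and open states equally, and its effect cancels. Full transfer of the stabilization remains possible if exchange requires complete unfolding, but being the slowest amides in a small, flexible protein does not establish that.

On balance, and with only moderate confidence, the analog's half-lives should be nearer the parent's than five times longer. Buy about the same time as for the parent. Keep the analog tube at 25 °C afterward, so that if exchange proves slower, a few short later acquisitions can finish the curve without paying for the intervening hours.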